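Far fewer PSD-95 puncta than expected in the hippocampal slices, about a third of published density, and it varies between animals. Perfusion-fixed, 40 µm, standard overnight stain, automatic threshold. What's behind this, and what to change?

The likeliest cause is fixation masking PSD-95 within the dense postsynaptic structure, with perfusion differences explaining the variation between animals. Standardize postfixation at 2 to 4 hours in 4% PFA. For existing sections, try pepsin (about 0.2 to 1 mg/ml in 0.2 M HCl, 37°C, 2 to 10 minutes) alongside untreated neighbors.

Poor penetration comes next. If puncta fade with depth in a z-stack, incubate free-floating for 48 to 72 hours with 0.3% Triton and image at one shallow depth.

If you can see puncta that the mask misses, replace automatic thresholding with local spot detection, keeping settings constant.

Should retrieval fail, use briefly fixed fresh-frozen sections. Check the published method too, since electron microscopy and super-resolution give higher counts than confocal.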